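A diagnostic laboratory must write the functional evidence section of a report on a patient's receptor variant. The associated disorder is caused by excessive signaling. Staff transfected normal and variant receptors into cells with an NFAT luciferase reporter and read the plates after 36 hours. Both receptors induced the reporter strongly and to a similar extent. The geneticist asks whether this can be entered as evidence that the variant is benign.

Hold the entry until the receptors have been compared at about 9 hours or at lower plasmid doses.

Question 1. Why can't the existing plates support a benign call?

Answer. With prolonged overexpression, the normal receptor may drive the response as high as it can go. A variant with triple the activity would then look normal, even though it signals through several intermediate steps.

Question 2. What should the staff run?

Answer. They should transfect 100 ng each of receptor and reporter plasmid per well in 24-well format and lyse 9 hours later. Material permitting, they should also test twofold receptor increments from roughly 6 ng to the plateau at 24 hours, with reporter and total DNA unchanged. One modest dose cut may leave the assay saturated.

Question 3. Which number belongs in the report?

Answer. Report variant induction divided by normal induction, each measured against a simultaneous neutral control, and state the dose and hour. Use a condition with equal receptor bands on an immunoblot and both responses above background but still increasing. Verify this locally, because the suggested hour has had little testing.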